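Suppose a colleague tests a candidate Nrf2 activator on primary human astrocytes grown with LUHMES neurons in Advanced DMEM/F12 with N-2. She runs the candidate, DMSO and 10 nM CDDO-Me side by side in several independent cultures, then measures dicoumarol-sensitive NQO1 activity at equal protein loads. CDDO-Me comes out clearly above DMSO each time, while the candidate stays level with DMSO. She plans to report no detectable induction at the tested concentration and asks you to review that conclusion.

Her conclusion is sound. Neuronal medium based on Advanced DMEM/F12 raises basal NQO1 activity in primary human astrocytes, and even established Keap1-directed activators can give almost no induction in LUHMES co-cultures kept in it. When that happens, a flat result says little about a candidate. Here, however, CDDO-Me clearly induces NQO1 in the same cultures, medium and assay, so her system can show a response. She should keep her medium and report that the candidate gave no detectable induction at this concentration under these conditions, with the CDDO-Me result alongside.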